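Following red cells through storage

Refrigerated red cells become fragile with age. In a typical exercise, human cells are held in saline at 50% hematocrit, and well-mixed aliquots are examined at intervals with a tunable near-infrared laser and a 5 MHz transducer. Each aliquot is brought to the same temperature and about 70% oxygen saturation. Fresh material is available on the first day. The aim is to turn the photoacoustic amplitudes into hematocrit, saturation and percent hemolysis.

A closed tube conserves its hemoglobin, but its photoacoustic amplitude can still fall. When about a third of the cells in a concentrated suspension break, expect to lose roughly a third of the apparent hemoglobin. That quantity therefore tracks intact-cell hematocrit, and reading it as true hemoglobin would suggest a loss that never occurred. The mechanism is uncertain, although weaker scattering may shorten light paths and reduce energy deposition near the surface.

Secure the baseline on the first day, because without it lysis looks just like a low starting hematocrit. For each donor, measure an unlysed reference acoustically and centrifuge some to find H0. Lyse another portion fully, clarify it, and mix it with the reference to represent 0, 10, 20 and 30% lysis. Verify by independent assay that these standards hold equal total hemoglobin.

Choose wavelengths on either side of 800 nm. Pairing 700 with 905 nm somewhat favors lysis estimation, while pairing it with 1000 nm favors saturation. Hold geometry constant and normalize each peak-to-peak amplitude by fluence and gain. With tabulated extinction coefficients ε, solve:

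P1 = εHb(λ1)·a + εHbO2(λ1)·b

P2 = εHb(λ2)·a + εHbO2(λ2)·b

Let T = a + b, with T0 its baseline value. Intact hematocrit is H0·T/T0, the lysed fraction is 1 − T/T0, and saturation is b/T. Plot estimated against prepared lysis for the standards and use the fit to correct stored samples, since high values can be ten points too large or more.

Spun hematocrit should agree within about a tenth while lysis stays below roughly 15%. Determine the smallest detectable change from replicates, as slight damage often resembles baseline. Verify saturation separately, because it can read 10–20 points below spectrophotometry.

Experience with this procedure is narrow, and it is unvalidated in vivo. Other conditions, particularly dilute samples or visible light, need fresh calibration.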